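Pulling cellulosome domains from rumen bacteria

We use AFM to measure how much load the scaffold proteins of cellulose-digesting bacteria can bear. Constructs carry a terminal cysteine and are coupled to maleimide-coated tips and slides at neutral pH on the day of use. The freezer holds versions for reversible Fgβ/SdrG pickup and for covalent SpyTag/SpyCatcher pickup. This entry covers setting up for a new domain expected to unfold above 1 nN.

1. Choose Fgβ/SdrG when you need the most force. Covalent pickup sounds stronger, but it loads fresh, ring-closed maleimide adducts once, to failure. Reversible pickup lets anchors survive repeated stretching, which promotes hydrolysis to a stronger, ring-open form. This is the likely reason it can reach higher forces, around 2 nN.

2. Write down the treatment and pulling history of both anchors, since the weaker end decides when the tether breaks.

3. If you use SpyTag, keep the usual cantilever and run a pilot. Expect a lower ceiling, although the evidence is too sparse to say how much lower.

4. To raise that ceiling, try mildly alkaline buffer on both tip and slide after coupling. Include an untreated control and check folding, because the remedy needs validation and can damage proteins.

5. Compare medians and upper percentiles from fingerprinted single tethers at matched loading rates. Maxima depend on how many curves you collect.

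6. For a domain that stays folded, quote only the force actually reached, because nothing higher was tested.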